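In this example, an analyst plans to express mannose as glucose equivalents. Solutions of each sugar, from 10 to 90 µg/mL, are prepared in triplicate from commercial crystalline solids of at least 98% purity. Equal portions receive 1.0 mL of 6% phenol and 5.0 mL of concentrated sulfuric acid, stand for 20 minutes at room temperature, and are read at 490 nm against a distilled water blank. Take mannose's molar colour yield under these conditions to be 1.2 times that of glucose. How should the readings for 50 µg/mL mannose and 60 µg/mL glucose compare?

Mannose and glucose are isomers with the same molar mass, about 180.16 g/mol, so a molar colour yield ratio of 1.2 is also a ratio of 1.2 by mass. With equal sample portions and identical reagent volumes, 50 µg/mL mannose produces the colour of 50 × 1.2 = 60 µg/mL glucose. Both concentrations lie within the prepared range, where the response should be approximately linear.

Moisture in the solids could make the true concentrations lower than the weighed ones. However, erasing the 1.2-fold difference in yield would require the mannose to contain about 17% less sugar per gram than the glucose. Ordinary anhydrous crystals of at least 98% purity should differ by no more than roughly 2%, comparable to the usual scatter of this assay. Glucose monohydrate contains about 9% water, but it is a distinct, labelled product whose formula weight is allowed for on weighing. Nothing here suggests a moisture error large enough to matter.

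The water blank leaves any colour from the phenol and acid in the readings. That contribution is normally small and is the same in both tubes, so it cannot disturb their equality. When absorbances are converted to concentrations, fitting the glucose line with an intercept accounts for it.

The two solutions should therefore give essentially the same absorbance at 490 nm, within a few percent of experimental variation. Read from the glucose curve, 50 µg/mL mannose will be reported as about 60 µg/mL glucose equivalents, and dividing by 1.2 recovers the actual mannose concentration.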